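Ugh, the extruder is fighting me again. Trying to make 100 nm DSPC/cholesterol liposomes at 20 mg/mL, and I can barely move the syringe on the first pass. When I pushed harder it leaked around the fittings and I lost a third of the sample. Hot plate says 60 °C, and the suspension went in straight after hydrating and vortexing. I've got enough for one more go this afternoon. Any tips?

Most likely the lipid is too cold. DSPC melts at about 55 °C, and a plate reading 60 °C can easily leave the membrane and syringes below that. Freshly vortexed liposomes at 20 mg/mL are also large enough to clog a 100 nm filter, so I'd tackle both this afternoon.

1. Clean and rebuild the extruder with a fresh membrane and supports, checking the O-rings and syringe tips for damage from the leak.

2. Bring the block to 65 to 70 °C, measured with a thermometer in the block. Give the assembled extruder and syringes 10 to 15 minutes to warm up.

3. Pass hot buffer through first. It should move easily without leaking. If it doesn't, fix the assembly before risking any lipid.

4. Dilute to about 10 mg/mL if you can, and hydrate at 65 to 70 °C for 30 to 60 minutes, vortexing until no flakes remain.

5. Do five freeze-thaw cycles between liquid nitrogen or dry ice and ethanol and your hot bath, if your cargo tolerates it. A few minutes of warm bath sonication is a quicker alternative.

6. Load half the sample and let it warm in the block for 5 to 10 minutes. Make about five passes through 400 nm, then 200 nm if you have it, and finish with 11 to 21 through 100 nm. An odd number leaves the product in the clean syringe.

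Push slowly and steadily, and expect it to ease after a few passes. If it stalls, stop and wait five minutes. Improvement points to temperature, while no change suggests a clog, so recover the sample and replace the membrane. Repeated clogging with visible specks can mean cholesterol crystals, particularly near or above 50 mol%, and that calls for a fresh film.

If you only have 100 nm membranes, dilute to 5 mg/mL and sonicate warm until the suspension is noticeably less milky before extruding.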